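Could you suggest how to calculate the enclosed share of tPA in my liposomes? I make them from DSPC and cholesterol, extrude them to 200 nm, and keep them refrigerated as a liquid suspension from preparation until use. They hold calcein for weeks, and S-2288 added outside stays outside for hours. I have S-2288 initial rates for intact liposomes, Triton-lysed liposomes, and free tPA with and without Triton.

Most people would first compare intact and lysed rates, and you should too. That approach can undercount when substrate reaches enclosed tPA, as in some freeze-dried echogenic liposomes, where activity surviving excess PAI-1 becomes the measurement. Laboratories' findings are mixed, so access needs checking, but you already know that your membranes exclude S-2288.

Divide your lysed rate by the ratio of free tPA activity with Triton to that without. Then calculate **100 × (1 − intact/corrected lysed)**. Confirm that lysis is complete and that blank-corrected rates scale with concentration.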